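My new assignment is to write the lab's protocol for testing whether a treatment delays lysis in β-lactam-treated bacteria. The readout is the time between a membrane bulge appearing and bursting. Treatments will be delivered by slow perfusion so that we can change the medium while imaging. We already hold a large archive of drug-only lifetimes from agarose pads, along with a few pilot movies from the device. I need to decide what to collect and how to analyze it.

I must pair every perfused treatment with a flow-only run that shares its device, flow rate, drug and medium switch. The archive cannot serve as the baseline, because perfusion alone may prolong lifetimes. Normally the wall defect widens, the bulge radius R increases, and the tension pR/2 at turgor pressure p climbs until rupture. Flow can break the bulge free, and it then sits there without growing. Against pads, an inert treatment could look protective.

For acquisition, I will specify intervals of two seconds or less and allow for bulges lasting tens of minutes. The clock will run from a fixed, resolvable fitted radius, say 0.2 μm, until rupture, with size measured in the frame before. On a cell with multiple bulges, the earliest to rupture counts.

The scoring sheet needs a detachment column. Scorers will follow the bulge itself, mark when a gap appears or it moves on its own, and afterward enter separate fates for it and the cell. They should flag growth arrest for review. Anything lost from view or unruptured at the last frame is censored. Anything faster than one frame or one second, whichever is longer, goes in a separate tally.

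Every report will state the detached fraction by condition and display lifetimes with those bulges left in and taken out. I cannot just discard them, since the longer a bulge lives, the more chance it has to detach. I will treat detachment as a competing outcome. Roughly exponential lifetimes also call for bootstrap intervals and distribution-free comparisons.

Finally, we will graph radius over time for the most persistent bulges, where leveling off after separation points to detachment. If connected bulges in control runs also outlast the archive's, we will seek other platform differences and rerun with less flow or none. I should say plainly that supporting data are sparse, detachment may explain only part of the delay, and these rules are precautions.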